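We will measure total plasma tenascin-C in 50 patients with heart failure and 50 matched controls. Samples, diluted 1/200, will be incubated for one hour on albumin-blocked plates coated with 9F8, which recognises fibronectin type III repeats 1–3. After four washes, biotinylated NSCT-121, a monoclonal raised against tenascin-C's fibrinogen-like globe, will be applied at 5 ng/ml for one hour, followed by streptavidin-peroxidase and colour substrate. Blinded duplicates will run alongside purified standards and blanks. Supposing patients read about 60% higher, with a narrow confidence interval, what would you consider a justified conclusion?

I start from what a sandwich assay calibrated on purified protein relies on: the analyte carries both epitopes, and nothing else in the sample both stays on the plate and binds the detector. Does plasma meet those conditions?

Fibrinogen is the obvious challenger, since it is homologous to the detector's target and often rises in heart failure. At roughly 3 mg/ml in plasma, it would be about 15 µg/ml after dilution, thousands of times the likely tenascin-C concentration. But 9F8 selects an unrelated domain, and unbound fibrinogen is washed away before the detector arrives. Any traces sticking to the blocked plate would then have to bind a monoclonal raised against a substantially diverged protein, applied at only about 30 pM. That concentration strongly disfavours weak cross-reactions. Even then, if fibrinogen were roughly 20–30% higher in patients, a signal proportional to it could not produce a 60% rise. I don't find this a credible explanation.

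I also wonder whether plasma tenascin-C resembles the standard closely enough for the word "total" to apply. It comes in several splice forms, but the variable repeats lie between repeats 5 and 6, so repeats 1–3 and the terminal globe are present in both large and small forms. Cleavage between the epitopes would hide some fragments. To create this difference, though, controls would need to lose nearly 40% of their signal relative to patients, and I see no reason for that with similarly handled samples.

I would conclude that plasma tenascin-C, measured across splice forms carrying both epitopes, is about 60% higher in these patients than in their matched controls. That fits tissue remodelling and inflammation, although the comparison does not establish a cardiac source, a causal role or diagnostic usefulness.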